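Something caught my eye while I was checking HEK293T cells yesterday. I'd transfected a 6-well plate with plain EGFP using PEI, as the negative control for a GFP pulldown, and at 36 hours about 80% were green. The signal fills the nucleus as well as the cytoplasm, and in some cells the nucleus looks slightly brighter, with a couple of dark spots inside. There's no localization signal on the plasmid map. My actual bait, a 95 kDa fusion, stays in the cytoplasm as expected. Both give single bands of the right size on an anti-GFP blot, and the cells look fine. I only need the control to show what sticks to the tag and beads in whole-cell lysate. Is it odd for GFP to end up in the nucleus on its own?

No, that's completely normal. EGFP is only about 27 kDa, so it diffuses through nuclear pores without a localization signal, while your 95 kDa fusion is too large to do so readily. The nucleus can look brighter because it's a thick part of the cell with fewer organelles displacing the signal, and the dark spots are nucleoli, which partly exclude GFP.

Your control is fine for showing what sticks to the tag and beads in whole-cell lysate, so go ahead with the pulldown. Free EGFP often expresses much more strongly than a fusion, so compare the bands on your blot. If it's far stronger, dilute the EGFP plasmid with empty vector next time, keeping total DNA and lysate input the same.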